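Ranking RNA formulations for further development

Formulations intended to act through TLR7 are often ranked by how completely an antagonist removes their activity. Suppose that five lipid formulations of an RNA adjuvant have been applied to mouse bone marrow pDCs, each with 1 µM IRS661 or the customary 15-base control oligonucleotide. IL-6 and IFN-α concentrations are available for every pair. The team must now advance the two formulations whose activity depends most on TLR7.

The ranking is only as sound as its reference wells. The customary control can induce both cytokines in mouse pDCs and increase agonist-driven IL-6. That extra signal would be counted as TLR7-dependent activity, and it need not be equal across formulations. Normal agonist-driven IFN-α does not exclude the problem.

Before choosing, repeat the assay with a fully phosphorothioated 20-base scramble of IRS661, using both oligos at 1 µM. The scramble should lack the 5′ inhibitory motif, CpG dinucleotides and guanine runs. Test vehicle, scramble and antagonist with medium, each empty lipid and each loaded formulation, and measure both cytokines everywhere. Across independent cultures, the scramble must remain at baseline without RNA and match vehicle with RNA. Replace it if it stimulates, or titrate down if it suppresses.

Subtract the unstimulated vehicle baseline from each response, then rank by 1 − (antagonist response / vehicle response). Using the scramble as the denominator should give similar values.

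Stimulation by the 15-base control is documented by only one laboratory. Adding it to the RNA-free wells will show whether it occurs in your cultures.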